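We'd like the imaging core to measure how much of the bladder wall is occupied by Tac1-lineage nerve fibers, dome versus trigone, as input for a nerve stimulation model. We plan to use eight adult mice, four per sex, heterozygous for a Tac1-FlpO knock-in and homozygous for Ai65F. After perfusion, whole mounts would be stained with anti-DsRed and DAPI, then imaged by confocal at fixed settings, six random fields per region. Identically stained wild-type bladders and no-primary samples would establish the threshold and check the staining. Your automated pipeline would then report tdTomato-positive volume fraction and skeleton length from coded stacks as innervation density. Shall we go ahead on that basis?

An axon one micrometer across contains about 800 cubic micrometers per millimeter of length, so a single smooth muscle cell of a few thousand cubic micrometers counts for as much as several millimeters of nerve. If your fibers occupy something like 1% of the wall, signal in just 1% of the remaining tissue would double the volume fraction. Skeletonizing would not rescue this, because elongated cells and small vessels also reduce to lines.

That makes it important to know what else could contain tdTomato. Every cell in these mice carries two copies of a strongly driven reporter, held off by a stop cassette. Any leak is probably slight, but you are amplifying it with an antibody and setting the threshold low enough to catch fine axons. Wild-type bladders have no reporter to leak, and no-primary samples lack the amplification, so both could look clean while the threshold sits below the real background.

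There is also the risk of true recombination outside nerves. Flp permanently marks cells that expressed enough Tac1 at any stage, along with their descendants, and Tac1 is not exclusive to neurons. Such cells could be as bright as axons, so no threshold would remove them. Since dome and trigone differ in tissue composition, the error need not cancel between them. Coding, random fields and eight animals deal with observer bias and sampling noise, but would leave this error intact in your model.

We should therefore go ahead with two additions, tried on a couple of bladders before the full cohort. First, stain Flp-negative, homozygous Ai65F tissue identically. If it matches wild type, keep your threshold, and if it is brighter, set the threshold from it. Second, co-stain the experimental tissue for a general neuronal marker such as PGP9.5 in far red. If nearly all the segmented tdTomato follows that marker in both regions, the pipeline can run as proposed. Otherwise, we will co-stain the whole cohort and report volume and length only for tdTomato within marker-positive fibers.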